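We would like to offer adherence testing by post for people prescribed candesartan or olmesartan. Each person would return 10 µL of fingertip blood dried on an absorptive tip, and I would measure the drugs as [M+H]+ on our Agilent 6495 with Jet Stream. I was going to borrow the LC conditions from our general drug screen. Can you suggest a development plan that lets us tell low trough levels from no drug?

A quickly borrowed method could label someone nonadherent because their trough peak was lost in the noise. Check whether your screen uses 0.1% formic acid, as many do. On at least one 6495 equipped like yours, most sartans respond about ten times as strongly with 1 mM ammonium fluoride, so make that your starting additive in place of the acid.

Before fixing a cutoff, extract some tips loaded with drug-free blood and spike the extract at 5–10 ng/mL. Run three 2 µL injections under each additive with a flush in between. Change nothing about the column, gradient or source, but allow wider acquisition windows in case the peaks move. Compare the areas and signal-to-noise of both drugs' weaker transitions.

Measure the quantification limits in spiked blood rather than dividing the old ones by ten, since the signal gain is not known to carry over in full. Provided signal-to-noise improves for whichever drug is harder to see at trough, validate the postal test with ammonium fluoride. If it does not, stay with formic acid.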